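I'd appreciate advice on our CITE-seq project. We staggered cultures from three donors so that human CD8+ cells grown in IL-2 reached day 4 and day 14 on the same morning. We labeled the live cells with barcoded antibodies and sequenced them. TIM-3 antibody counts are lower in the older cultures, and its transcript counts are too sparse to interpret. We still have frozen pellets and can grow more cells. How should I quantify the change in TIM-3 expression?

Antibody counts from live cells measure only protein exposed at the surface. By day 14, these effectors may house much of their TIM-3 inside, so fewer counts are compatible with more protein overall.

Label your existing result as surface TIM-3. Next, immunoblot whole-cell lysates from the pellets, loading equal cell numbers and staying within the linear range. Set each donor's day 14/day 4 band ratio beside the corresponding antibody count ratio.

With fresh cultures, measure both quantities by flow. Saturate surface TIM-3 in two aliquots, then fix, permeabilize and block both. Apply the same fluorescent conjugate again to just one, at a concentration titrated on negative cells. Subtract matched backgrounds and calculate surface and total fold changes separately, using the blot to validate the total.

If the surface falls while the total rises, describe increased expression with reduced surface display. Support for this pattern comes from a single culture system, so let your measurements decide, and look for the internal pool by confocal imaging.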